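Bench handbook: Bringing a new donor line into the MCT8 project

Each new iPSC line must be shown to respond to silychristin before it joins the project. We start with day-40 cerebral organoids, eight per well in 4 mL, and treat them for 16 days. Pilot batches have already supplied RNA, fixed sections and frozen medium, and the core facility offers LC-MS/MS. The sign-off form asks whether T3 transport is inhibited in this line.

1. Never require HR, KLF9 or DIO3 to fall. With chronic T3, both silychristin and deiodinase inhibition can raise them further.

2. Run vehicle, 20 nM T3, and T3 with either 100 µM silychristin or 30 µM iopanoic acid, starting inhibitors 24 hours early. Include tissue-free T3 wells to capture background loss.

3. Harvest medium 72 hours after the last full change, because consumption depends on time.

4. Base sign-off on depletion, which is 1 − (T3 with tissue / T3 without tissue). Expect silychristin to roughly halve it. Lines differ, so derive the cutoff from your pilots.

5. Check size and apoptosis, because lost tissue mimics inhibition.

6. Quantify 3,3′-T2 and 3′-T1, since T2 alone can mislead, and compare their sum with the T3 lost. An unchanged T2 / (T2 + T1) supports transport inhibition, while iopanoic acid should drive it towards one.

7. Count SOX2-positive nuclei for support, as inhibitors should blunt their T3-driven decline.

8. Revalidate with both inhibitors if you lower the doses, because the evidence comes from one laboratory using high concentrations.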